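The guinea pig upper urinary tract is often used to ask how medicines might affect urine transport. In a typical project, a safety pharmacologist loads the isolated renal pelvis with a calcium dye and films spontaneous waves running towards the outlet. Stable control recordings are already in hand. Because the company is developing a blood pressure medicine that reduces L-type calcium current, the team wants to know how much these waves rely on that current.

The customary test is to add one dihydropyridine at 1 µM, and its weakness is that the outcome can depend on which one is chosen. In mouse pelvis, that concentration of isradipine can extinguish detectable waves, while nicardipine leaves their rate and reach largely unchanged. The relatively resistant L-type subtype Cav1.3 could produce false reassurance, and T-type inhibition by isradipine could exaggerate the L-type role. These explanations are unproven, and guinea pigs may differ, so establish the pattern in your own tissue.

Set up four groups, receiving isradipine, nicardipine, TTA-A2 to block T-type channels selectively, or solvent for an equal time. Three animals apiece make a pilot whose scatter determines the final numbers. After control imaging, apply 1, 10 and 100 nM, then 1 and 10 µM. Let each act for ten minutes and film for five.

Analyse wave rate and size at the upper and lower ends independently, because waves can fail partway even without drug. Plot fluorescence along the organ against time and read off the length of every wave, complete or not. Express each as a percentage of the longest in its recording, and compare animal means. Measure movement as well, since a dark preparation may still contract.

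Then read the curves together. Inhibition by both dihydropyridines below 1 µM favours reliance on L-type current. Inhibition by isradipine only justifies the label "isradipine-sensitive", with Cav1.3, T-type channels, or both as candidate targets. Sensitivity to TTA-A2 argues that T-type channels participate, though it cannot choose among those candidates. If waves survive, leave L-type involvement open. A blocked response to 60 mM KCl does not close the matter, as depolarisation itself makes dihydropyridines more potent.

The report should state that subtype assignment needs genetic evidence, and that imaging muscle does not locate the cells on which the drugs act.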